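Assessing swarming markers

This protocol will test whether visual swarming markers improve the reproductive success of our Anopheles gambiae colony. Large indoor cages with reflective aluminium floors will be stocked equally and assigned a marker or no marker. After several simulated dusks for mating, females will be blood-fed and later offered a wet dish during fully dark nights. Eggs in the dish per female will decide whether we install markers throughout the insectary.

Settle the egg collection before comparing treatments. In this kind of cage, females often leave eggs on the floor when the dish is unlit. A low dish count can therefore come from well-fed, successfully mated females, and could lead us to misjudge the markers.

1. Clean the floors and run two collection nights with the usual dark dish, inspecting the floors each morning. This is the most important step, as the dish alone cannot reveal what it has missed. Include cages with and without markers, in case their losses differ.
2. If the floors carry few eggs, proceed with dark collection. There is then little for a change of routine to recover.
3. Otherwise, aim a dim lamp at the dish and keep it on through all the dark hours of a collection night. Light on the dish probably concentrates laying there. Take the least brightness that visibly marks out the dish as a trial setting.
4. Alternate lit and unlit collection nights. Lit dishes are serviceable for routine work, but the size of any improvement remains to be seen in our cages. Leave the dish in the same place so that position is not confused with lighting, and clean the floor beforehand so that no egg is counted twice.
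5. Each morning, record dish eggs, D, and floor eggs, F, and calculate D/(D + F). Compare this proportion between lit and unlit nights. It separates where the eggs were laid from how many were laid that night.
6. Look at the floor before attributing any low count to failed mating. Eggs lying there are part of the reproductive output that the markers are meant to improve.
7. If floor laying occurs and the lamp raises the proportion in the dish, use the same lighting on every collection night in both marker and control cages, and begin the marker comparison.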